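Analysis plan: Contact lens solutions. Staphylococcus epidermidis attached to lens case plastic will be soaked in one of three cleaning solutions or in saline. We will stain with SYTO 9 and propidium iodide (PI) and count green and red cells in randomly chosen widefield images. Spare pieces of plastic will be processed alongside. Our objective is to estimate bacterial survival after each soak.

Among imaged cells, the green fraction will be reported as an upper bound on survival and the red fraction as a lower bound on damage. This is because SYTO 9 also labels the cell edge and resists displacement there by PI. A damaged cell with no apparent nucleic acids left can therefore be PI-negative and look alive in widefield.

Follow-up will concentrate on green cells. We will acquire separate channels by structured illumination microscopy for every solution, saline and a killed control. Green interiors lacking PI will be scored intact (I), red interiors damaged regardless of rim colour (R), and hollow green rings also damaged (H). The intact fraction will be I/(I+R+H). Accepting rings as live would multiply it by 1+H/I, doubling it if half the green cells were hollow.

Evidence for rings is qualitative and inconsistent across laboratories, so we will measure their share for each solution. If red shells around green interiors are frequent, suggesting extracellular nucleic acids, neither bound will be claimed. Survival conclusions will also require colony counts.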